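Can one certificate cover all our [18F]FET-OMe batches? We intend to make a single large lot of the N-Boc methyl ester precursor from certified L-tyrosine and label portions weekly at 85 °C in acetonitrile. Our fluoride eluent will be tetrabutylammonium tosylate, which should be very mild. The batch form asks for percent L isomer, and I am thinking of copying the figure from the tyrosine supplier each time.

No, because that Boc methyl ester gives nearly racemic product with either tosylate or hydroxide. Base is the likely culprit. Tosylate sounds neutral, but in water it comes off a carbonate QMA cartridge at around pH 9. With your ester it also gives lower, less reliable yields.

Fill in the form from chiral HPLC, after showing that a racemic standard splits into two peaks. Enantiomeric excess is ee = 100 × (S − R)/(S + R), and percent L is 50 + ee/2. If the esters overlap, give the labeled product and a standard of known ee 10 minutes in 6 M HCl at 120 °C, neutralize, and separate on a teicoplanin column.

You also need the starting ee, to tell whether the precursor synthesis is at fault. Your precursor gives complex mixtures on hydrolysis, so estimate it from a fluoroethyl analog prepared the same way.

Hold off on the large lot. Make a little of the N-trityl analog, which is the first thing worth trying, and scale up only if its ee survives labeling.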